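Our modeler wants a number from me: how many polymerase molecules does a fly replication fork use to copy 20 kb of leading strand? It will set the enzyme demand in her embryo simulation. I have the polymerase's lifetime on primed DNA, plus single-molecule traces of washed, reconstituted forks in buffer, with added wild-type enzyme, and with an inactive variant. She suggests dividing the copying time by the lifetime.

That division assumes the helicase does nothing to retain the polymerase. Such contacts can turn seconds into minutes, so her count could be roughly a hundred times too high. I need turnover at the fork itself.

Nor can I simply convert the variant's effect into an exchange rate. With speed v and variant concentration c, run length is L ≈ v/(k₀(c) + k_ex·c). The variant may stabilize the helicase and lower spontaneous stopping, k₀. Holding k₀ fixed would then underestimate the displacement constant k_ex, or even make it negative.

I'll first compare pause-free runs at equal wild-type and variant concentrations. Matching gains over buffer suggest stabilization, while a deficit with the variant suggests exchange. Next I'll measure total length across pauses, since restarts with only variant available mean the original enzyme remained.

If displacement is undetectable, I'll give her 20 kb divided by that total length as a rough count, with replacement modeled after dissociation. It may run high, because helicase failure also ends traces. I'll flag that embryonic concentrations could permit displacement that our conditions miss.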